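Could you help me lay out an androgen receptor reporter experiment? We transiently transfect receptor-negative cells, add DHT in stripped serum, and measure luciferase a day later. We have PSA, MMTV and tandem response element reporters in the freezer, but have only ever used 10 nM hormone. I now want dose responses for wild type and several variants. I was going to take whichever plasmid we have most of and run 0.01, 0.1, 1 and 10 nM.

Choose the plasmid deliberately, because its promoter can determine whether those doses tell you anything. In COS-7, PSA may be strongly induced at 10 nM and practically inactive at 1 nM, where a tandem reporter already works well. Your series suits DHT's binding affinity, but could yield just one point above baseline.

1. Take expectations only from a matching promoter and cell line. Reports from different labs disagree, so treat the COS-7 pattern as something to test in your hands.

2. Run wild type with all three reporters from 0.01 to 100 nM. Include vehicle, since a high resting signal can leave MMTV with only a few-fold induction. If scarce androgen is your interest, the tandem construct is the best starting candidate.

3. Concentrate wells where each curve climbs. For PSA, start with 2, 3 and 5 nM, and include 30 and 100 nM because 10 nM may not saturate it. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c the dose and n a fitted slope. After subtracting baseline, a jump exceeding tenfold between tenfold doses requires n above one.

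4. Before rejecting a flat stretch, look at a 10 nM control and the sensitive reporter from the same run. When both are induced, that promoter probably just needs more hormone.

5. Adjust variant signals for receptor protein, then use vehicle-treated wild type as the common reference to retain differences in resting activity. Report 100 × (variant / wild type − 1) separately for vehicle and each inducing dose. A variant can trail at low doses and lead at high ones.

6. Verify your key variants with the natural PSA promoter. Most should behave similarly, but an occasional one changes direction.

Redo the pilot after changing cells, serum, ligand or receptor expression, and measure endogenous genes separately if you need their thresholds.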